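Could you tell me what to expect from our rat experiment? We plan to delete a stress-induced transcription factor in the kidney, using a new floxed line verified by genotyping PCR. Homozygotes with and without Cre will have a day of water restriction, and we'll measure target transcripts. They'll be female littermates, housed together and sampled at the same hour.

Cage differences would be most people's concern, but shared housing covers those. What I notice is that even your reference animals are altered. When a reference produces some of the expected change itself, subtraction hides that much. Buffer alone can burst red cells, and added protein probably shields them, so a mildly lytic protein can score zero against buffer.

If your insertion impairs the gene, expect too small a difference, and you might dismiss a factor that matters. Most floxed alleles work, so this is only a suspicion. However, the mouse Atf4 allele MGI:4360510 has been found null without Cre, because its cassette disrupts the first splice donor. Genotyping can miss that.

Sequence your junctions, then measure the protein in water-restricted Cre-negative homozygotes and wild-type littermates. Equal induction supports your design. Partial induction means including wild types throughout. If only the wild types respond, you need another allele.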